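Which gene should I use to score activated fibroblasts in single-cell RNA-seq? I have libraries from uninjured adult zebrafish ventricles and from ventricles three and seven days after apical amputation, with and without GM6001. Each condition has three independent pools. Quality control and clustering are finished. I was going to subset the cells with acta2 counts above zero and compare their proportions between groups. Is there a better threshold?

No acta2 threshold will do this job. After amputation, zebrafish fibroblasts become more numerous and switch on postnb and fn1a/b, but their acta2 shows no detectable increase. Your subset would miss that response. Meanwhile, the interstitial Acta2+ cells that accumulate with GM6001 lack col1a2 reporter signal in tissue, so you could credit a drug effect to the wrong population.

1. Annotate cells without using acta2. Find the epicardial/fibroblast population with tcf21 and col1a2, and separate endothelium with fli1a. Neither col1a2 nor pdgfra is sufficient, because endocardium expresses both. Endothelium is almost half of an uninjured ventricle, whereas epicardium and fibroblasts total only a percent or two.
2. Within the epicardial/fibroblast population, sum counts by pool and test postnb, fn1a and fn1b. Compare injured with uninjured samples, then drug with vehicle on each day. This is your main activation result.
3. Report that population's abundance, bearing in mind that dissociation can distort proportions.
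4. Set aside vascular mural cells and see where the remaining acta2+ cells cluster. Dropout makes missing co-expression weak evidence, so follow up in tissue.
5. Stain matching col1a2 reporter hearts for Acta2, nuclei and an endothelial marker. Vessel smooth muscle confirms that the antibody worked, but leave it out of the tally.
6. Classify around 650 cells per heart as reporter-only, Acta2-only, both or neither. Calculate both / (both + Acta2-only). It will probably be near zero, which you should confirm with another fibroblast marker.

Describe any unassigned cells as Acta2+ cells of undetermined identity, and avoid naming a cluster "myofibroblast-like". An endocardial origin is possible but unproven. The tissue evidence extends only to one reporter and one broad inhibitor during the first week, so give your own counts the final say.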